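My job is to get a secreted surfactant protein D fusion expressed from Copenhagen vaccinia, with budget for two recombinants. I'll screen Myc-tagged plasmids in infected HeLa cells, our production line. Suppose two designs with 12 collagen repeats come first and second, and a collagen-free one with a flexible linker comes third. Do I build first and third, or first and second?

These places would be earned outside the setting where the constructs must finally work. Yield can change between settings, and close relatives may suffer the same change, so a near twin makes poor insurance.

My top two both carry 12 repeats of collagen. If that lowers output from the genome, I spend the whole budget on two weak producers.

And that is a known possibility, though unexplained and resting on one fusion partner: collagen designs that win by transfection can express poorly as viruses, with the collagen-free linker design well ahead, even in the same cells with the same cassettes. First and third, then, built in parallel. I'll match multiplicity and harvest time, titrate the supernatants, check yield on a reducing Myc blot, and keep the recombinant with reproducibly higher activity per volume.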